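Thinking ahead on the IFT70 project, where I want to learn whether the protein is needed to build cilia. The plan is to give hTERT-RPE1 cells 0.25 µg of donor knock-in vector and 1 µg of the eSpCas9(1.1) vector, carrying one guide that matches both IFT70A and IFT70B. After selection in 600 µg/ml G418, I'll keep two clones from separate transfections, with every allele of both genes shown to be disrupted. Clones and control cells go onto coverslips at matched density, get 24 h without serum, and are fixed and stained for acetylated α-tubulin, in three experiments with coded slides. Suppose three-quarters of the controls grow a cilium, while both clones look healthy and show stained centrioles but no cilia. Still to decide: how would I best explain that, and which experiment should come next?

Both clones share one guide, so they could share an off-target cut. However, that would require high-fidelity Cas9 to disable an unrelated, cilium-essential gene, probably on both alleles, in two independent transfections. This is remote beside the confirmed loss of an intraflagellar transport protein.

The best explanation is that IFT70 is required for ciliogenesis in these cells. Centrioles remain, but without this IFT-B subunit, transport probably cannot support axoneme growth. Next I will express IFT70A and IFT70B separately in both clones, alongside empty vector, and repeat the starvation and counts. Recovery towards 75% ciliation with either would confirm the cause and show that either paralogue can suffice.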